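Measuring a sulfated sugar polymer released by diatoms involves digesting it with specific enzymes. These work on the pure polymer, but can give nothing in concentrated culture medium that contains it. Other polymers possibly inhibit them, and chromatography restores detection.

Oxidised glutathione in blood is also measured with an enzyme, after a protective reagent has been extracted with solvent. With some solvents, samples read about half their true value against unextracted standards, probably because dissolved solvent slows the enzyme.

The shared pattern is that something accompanying the sample seems to weaken a reaction which runs well on clean material.

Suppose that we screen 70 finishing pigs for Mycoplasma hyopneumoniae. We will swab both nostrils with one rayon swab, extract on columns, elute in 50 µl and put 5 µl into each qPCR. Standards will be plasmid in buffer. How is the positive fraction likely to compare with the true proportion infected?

Again, a complex sample is judged against a simple reference.

| Part | Diatoms | Blood | Pigs |
|---|---|---|---|
| Reaction | Digestion | Enzyme assay | qPCR |
| Suspected interference | Other polymers | Solvent | Mucus, debris, host DNA |
| Clean reference | Pure polymer | Unextracted standard | Plasmid |

The positive fraction will probably be too low, making infection seem rarer than it is.

In sheep tested for M. ovipneumoniae, column-extracted nasal swabs can be so inhibitory that diluting 1:10 finds several times more positives. Most carriers can be missed even then, whereas nasopharyngeal swabs give more target, less background DNA and less inhibition. Whether pigs behave alike needs checking.

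Run every extract neat and at 1:10. An uninhibited pair should lie about 3.3 cycles apart. If gaps are clearly smaller, or dilution rescues negatives, keep both wells and accept specific amplification in either. Otherwise, use neat DNA. Compare deeper airway swabs from a subset before treating nasal negatives as uninfected pigs.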